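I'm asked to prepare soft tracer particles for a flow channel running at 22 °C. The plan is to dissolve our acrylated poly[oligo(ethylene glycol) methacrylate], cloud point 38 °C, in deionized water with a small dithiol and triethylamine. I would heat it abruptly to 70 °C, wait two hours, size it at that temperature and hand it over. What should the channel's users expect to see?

Salt-driven clumping isn't a concern in deionized water. But I'd be certifying these by their looks, when the job demands something further, and looks can stay normal while a harder requirement fails. Lettuce loaded with the red reporter RUBY can grow well and make yellow pollen, yet set hardly any seed.

My healthy-looking plant would be a small hot particle, and my seed would be survival at 22 °C. I expect a good size reading, and quite possibly nothing to track. Aggregates made in water can remain effectively uncrosslinked, probably because collapse excludes the reagents.

So I'll put all three ingredients in THF first: 0.5 mg/mL polymer, one thiol per acrylate, catalytic amine. That goes dropwise into three volumes of stirred water at 70 °C, vented in the hood, for two hours. Before handing over, I'll confirm that swollen particles still scatter at 22 °C.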